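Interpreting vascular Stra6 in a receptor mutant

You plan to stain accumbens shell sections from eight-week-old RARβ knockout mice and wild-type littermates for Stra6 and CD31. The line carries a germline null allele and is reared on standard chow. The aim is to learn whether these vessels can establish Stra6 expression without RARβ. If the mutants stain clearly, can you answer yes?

Check when the receptor was lost. Remaining staining is misleading when deletion follows the onset of expression. For example, tamoxifen-induced loss of endothelial RARγ in chow-fed mice leaves considerable Stra6 in these vessels, despite RARγ being needed for most early induction. Revealing that requirement involves deleting during vitamin A depletion and then refeeding.

A germline null never had the receptor. All the Stra6 in its vessels was produced without RARβ, so clear staining answers the question directly and dietary depletion is unnecessary.

Apply the ordinary staining checks. Confirm each animal's genotype, use a validated antibody, and include a section without primary antibody to assess background. Make sure that the signal follows CD31-positive vessels. Process mutants and littermates together at matching levels of the shell, and quantify the share of vessel length stained in each animal without knowing its genotype.

Leave the colony on chow, and if specific vascular staining is present in the mutants, conclude that Stra6 expression can be established there without RARβ.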